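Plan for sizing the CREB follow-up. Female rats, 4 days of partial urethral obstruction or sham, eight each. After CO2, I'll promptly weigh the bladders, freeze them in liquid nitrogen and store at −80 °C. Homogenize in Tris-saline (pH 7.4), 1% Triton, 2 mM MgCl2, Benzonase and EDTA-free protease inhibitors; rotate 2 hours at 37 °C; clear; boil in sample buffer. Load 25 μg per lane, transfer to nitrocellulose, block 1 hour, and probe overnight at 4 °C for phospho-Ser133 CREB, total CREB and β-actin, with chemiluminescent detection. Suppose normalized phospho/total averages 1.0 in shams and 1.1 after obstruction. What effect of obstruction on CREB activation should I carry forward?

Phospho-Ser133 reports CREB activation only if the phosphate survives until the sample is denatured. Liquid nitrogen and storage at −80 °C preserve it, but they also preserve the phosphatases, including PP1 and PP2A, which resume work on thawing.

Could they remove enough to matter here? My buffer is mild, near neutral and contains magnesium, with no phosphatase inhibitors. Protease inhibitors won't protect the phosphate, and the kinases can't replace it once ATP is diluted and consumed. Dephosphorylation can be substantial within minutes at 37 °C, so two hours will probably remove most of the signal. Treating both groups alike doesn't help, because both fall towards background and any starting difference shrinks. Total CREB and β-actin would still look normal.

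I therefore have no effect size to carry forward. Values of 1.0 and 1.1 could arise whether obstruction did nothing or raised phosphorylation severalfold, so I shouldn't size the follow-up on a 10% increase or conclude that CREB is unaffected.

I'll change the extraction by pulverizing the frozen tissue and heating it directly in SDS buffer with phosphatase inhibitors, including fluoride, β-glycerophosphate and pyrophosphate, then sonicating to shear the DNA. A forskolin-treated sample split between the two methods will show how much signal the original loses. The follow-up will be sized from the difference and variance in properly extracted bladders.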